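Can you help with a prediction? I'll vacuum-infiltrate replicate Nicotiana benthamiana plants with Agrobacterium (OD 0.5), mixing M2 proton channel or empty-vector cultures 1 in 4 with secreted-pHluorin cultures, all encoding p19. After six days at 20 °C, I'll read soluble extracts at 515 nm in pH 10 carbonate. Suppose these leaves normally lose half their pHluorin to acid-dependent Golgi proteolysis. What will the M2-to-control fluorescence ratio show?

Let's start with what the fluorimeter sees. pHluorin responds to pH, but once we extract both samples into pH 10 carbonate, the Golgi's pH is forgotten. The GFP fold tolerates that buffer and the pH response is at its alkaline plateau, so with fixed excitation, emission at 515 nm tracks the amount of folded reporter. Leaf phenolics add some background, which pulls the ratio towards one, but this should be small beside p19-boosted expression, and we can subtract it using a reporter-free extract.

Now we follow the protein. M2 lets protons out of the Golgi lumen, raising its pH and slowing acid-dependent proteolysis. If controls make 100 units and keep 50, full protection leaves 100, while halving the loss leaves 75. Both mixtures dilute the reporter strain equally, and at this density most reporter-expressing cells should also receive M2.

Could an extra membrane protein change accumulation regardless of proton transport? It could burden the cells, but it would have to halve production to cancel a full rescue, which is unlikely from a minority construct in leaves that remain healthy. Nor is there a good reason for it to double production, especially with p19 in both arms. Without any protection, we would expect a ratio of one or slightly below. A channel-dead M2 would formally separate these effects, but we don't need it for the prediction.

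We should therefore see an M2-to-control ratio clearly above one, approaching two if protection is nearly complete, and reflecting a real increase in surviving pHluorin.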